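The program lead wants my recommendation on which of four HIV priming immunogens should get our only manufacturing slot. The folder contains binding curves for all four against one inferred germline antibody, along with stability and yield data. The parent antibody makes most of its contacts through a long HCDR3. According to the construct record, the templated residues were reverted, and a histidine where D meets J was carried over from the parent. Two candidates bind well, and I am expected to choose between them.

My recommendation depends on whether that antibody resembles the B cells our volunteers will have. The histidine worries me because a mature residue can favor binding and make a weak candidate look ready. Swapping in whatever the D gene encodes would not settle it, and neither would a better lineage tree. Those address one past recombination. Across people, trimming, added nucleotides and the J contribution may make a third residue the usual one.

Here is what I need before ranking anything.

1. I will obtain deep heavy-chain repertoires from several unexposed donors. Such precursors can be rarer than one in a million sequences, so a small dataset will not do.
2. I will verify that the clearly templated D and J residues were reverted.
3. I will write an amino acid pattern from the D motif through the J-encoded end of HCDR3, with fixed spacing and an anchored end. The histidine becomes a wildcard, and mutated D positions accept germline or mature residues.
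4. I will search long HCDR3s without constraining the V-D junction, beginning at our antibody's length and broadening if matches are scarce.
5. I will count each clonotype once per donor, tally all twenty residues at the wildcard, and divide each tally by the total.
6. I will choose the most frequent residue, whatever it does to our favorites.
7. I will confirm that it recurs in independent clonotypes and donors and stays first when any donor is omitted. Thin or close counts get reported as uncertain.

If histidine loses, we remake the antibody and measure all four candidates again. Should binding disappear, that belongs in my recommendation and is no reason to restore histidine.

My memo must also say that this approach rests on very little evidence and has not been shown to improve human priming. One construct misses junctional diversity and may retain other mature residues, so I want the finalist tested against a range of natural junctions before we commit the slot.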